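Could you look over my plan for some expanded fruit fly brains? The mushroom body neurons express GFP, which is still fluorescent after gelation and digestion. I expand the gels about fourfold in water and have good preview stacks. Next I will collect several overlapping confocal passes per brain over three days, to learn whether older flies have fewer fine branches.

A branch is counted only while its GFP stands above background, and GFP dims with both scanning and time at room temperature. Gentler illumination addresses only the scanning.

Make your expansion water and imaging water 1% (w/w) EDTP, sold as Quadrol and different from EDTA. It boosts the signal and partly preserves it, provided it stays in the bath. Remeasure the expansion factor in this solution, and keep scans gentle. The benefit over days is poorly quantified, so first compare signal retention in treated and untreated spare gels over your three-day schedule.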